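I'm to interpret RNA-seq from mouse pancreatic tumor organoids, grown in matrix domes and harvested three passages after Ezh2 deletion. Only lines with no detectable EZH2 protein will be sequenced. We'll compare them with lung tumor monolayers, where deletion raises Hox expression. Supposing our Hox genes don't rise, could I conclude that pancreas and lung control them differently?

Failed deletion is the obvious worry, but the protein screen covers that.

What bothers me is that the comparison changes growth conditions along with tissue. Losing a repressor can release different genes in different surroundings, probably because its silencing mark survives at some sites under one condition and fades under another.

Here I'd be crediting the pancreas with something that organoid culture might explain. In KRAS-driven, Trp53-null lung adenocarcinoma itself, Hox genes rise in null monolayers but stay off in tumoroids and tumors. The tumoroids keep H3K27me3 at Hox promoters, while lineage genes that lose it, such as Foxp2, respond.

So I couldn't claim a tissue difference, because the response to Ezh2 loss can depend on the culture system. For pancreas that's only a suspicion. I'll grow our lines as monolayers too, compare null with wild type within each format, and inspect Hox counts before filtering, reporting silent genes as unexpressed. Then I'll map H3K27me3 in the organoids, where Hox promoters should remain marked if the lung pattern holds.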